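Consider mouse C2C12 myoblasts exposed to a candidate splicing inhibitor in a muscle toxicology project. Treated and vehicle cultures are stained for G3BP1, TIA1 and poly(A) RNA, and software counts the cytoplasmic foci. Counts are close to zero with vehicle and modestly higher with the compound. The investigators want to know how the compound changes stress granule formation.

Establish what the foci are, then measure assembly under an added stress. Both requirements follow from what the software counts.

Write the count as N = G + P, where G represents canonical granules and P other assemblies carrying the same markers. Without stress, G is about zero in vehicle cells and cannot fall. A compound that abolishes granule assembly but adds a little P therefore raises N, giving the wrong sign.

1. **Separate G from P.** Canonical granules contain stalled initiation complexes, so take separate line profiles for eIF3b, eIF4B and RPS6, with arsenite granules as the reference. They need mRNA released from polysomes, so test dissolution by cycloheximide (100 μg/ml, 30 minutes). They follow eIF2α signaling, so pretreat with ISRIB (5 μM, 3 hours) and measure phosphorylated/total eIF2α. Madrasin puncta fail all these tests. Label such foci, or untested ones, "stress-like granules". Judge the whole pattern, because noncanonical granules can fail individual tests.

2. **Give G room to fall.** This step reveals the direction. Cross vehicle and compound with the presence and absence of arsenite (0.25 mM, last 30 minutes). Record percent positive cells and granule area, nesting areas within experiments. Sample several pretreatment times, since shrinkage can precede loss. Sustained splicing inhibition can take the response from nearly every cell to almost none.

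3. **Exclude reagent peculiarities.** Repeat with a mechanistically distinct inhibitor, SF3B1 knockdown and thapsigargin stress.

4. **Find the missing input.** G needs both signaling and mRNA, and mRNA is the probable shortage. Confirm that arsenite still raises eIF2α phosphorylation, cytoplasmic FISH signal declines, and washout restores granules. Check ethynyluridine incorporation, because blocked transcription also lowers G. Attempt partial rescue with transfected mRNA, including arsenite-free controls, as mRNA alone can produce granules in up to half of cells.

These expectations derive mostly from one human cancer line, so establish doses and timing in myoblasts.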